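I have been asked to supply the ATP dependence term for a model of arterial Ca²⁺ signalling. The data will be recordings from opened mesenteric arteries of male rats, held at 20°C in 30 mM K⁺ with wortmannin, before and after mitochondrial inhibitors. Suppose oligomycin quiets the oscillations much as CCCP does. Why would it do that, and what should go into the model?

It would be easy to fit one ATP term to both drugs, but I would be merging different mechanisms. In these arteries, oligomycin suppresses oscillations at least partly by raising reactive oxygen species (ROS). The mitochondrial antioxidant MitoTEMPO weakens that suppression and leaves CCCP's intact. Labs differ in what they find, so I need to check our tissue before fitting anything.

I'll request before-and-after recordings with vehicle, 1 µM oligomycin and 1 µM CCCP, each with and without 10 µM MitoTEMPO, all on one schedule. Arteries given only vehicle or antioxidant have to keep oscillating. I also want total ROS measured, since a superoxide probe on its own can miss the increase.

Wherever inhibition survives MitoTEMPO, I'll confirm that ROS stayed down and assay ATP. That remainder might come from ATP loss, though its survival alone cannot tell me so. Any inhibition that MitoTEMPO relieves, beyond what it does by itself, stays out of the ATP term.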